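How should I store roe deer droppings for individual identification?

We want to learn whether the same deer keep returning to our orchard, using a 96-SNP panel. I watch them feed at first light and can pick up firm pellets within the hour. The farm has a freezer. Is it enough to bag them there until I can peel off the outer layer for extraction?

That route can leave most SNPs uncalled, making deer hard to tell apart. Instead, take tubes of lysis buffer into the orchard, filled to your kit's starting volume. Add a pellet and shake to rinse its surface cells off without breaking it. Agitation is essential. Throw away the pellet, freeze the rinse at −20°C straight away and extract that liquid within a month. This is borrowed from koala work, so first confirm that duplicate pellets from several deer give well-filled, matching profiles.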